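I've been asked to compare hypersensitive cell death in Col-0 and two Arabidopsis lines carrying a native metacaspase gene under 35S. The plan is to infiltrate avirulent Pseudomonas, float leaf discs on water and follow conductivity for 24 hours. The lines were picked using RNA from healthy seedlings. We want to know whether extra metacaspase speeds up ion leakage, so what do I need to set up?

A quick verdict of "no effect" from overlapping curves could dismiss a gene that was hardly in excess while the cells were dying. The seedling RNA won't protect me from that. In Arabidopsis leaves given Pseudomonas, a 35S transgene's output can sink, stay put or grow within roughly a day. Reports from different labs conflict, even with the same avirulent strain, so I need numbers for these two lines. Col-0 might also close the gap by inducing its own copy.

I'll prepare parallel discs from infected and mock-infiltrated leaves, with at least three plants per genotype and treatment. I'll freeze sets as leakage starts to climb, at 14 to 20 hours, and at the final reading. My RT-qPCR primers must amplify both native and transgenic transcripts, and my reference transcripts must stay stable through infection.

The comparison that counts is each infected line against infected Col-0 at the same hour. I'll interpret a line's curve as a test of overexpression only where it has a clear lead. Otherwise, an unchanged curve goes into my report as unresolved.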